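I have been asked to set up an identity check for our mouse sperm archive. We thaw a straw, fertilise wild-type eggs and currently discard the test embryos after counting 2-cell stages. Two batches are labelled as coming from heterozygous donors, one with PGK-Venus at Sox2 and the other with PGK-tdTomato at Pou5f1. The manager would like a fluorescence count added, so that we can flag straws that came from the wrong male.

What would a correctly labelled straw look like? The glowing fraction is transmission times the share of carriers detectable, or 0.5 × d. It is tempting to set d to one because PGK is called constitutive. But a knocked-in PGK cassette can stay dim until the embryo strongly transcribes the surrounding gene. At two cells, I should expect d near zero for both batches, so I would be rejecting good straws.

I therefore need longer culture and a reading day for each locus. Pou5f1 comes on strongly around eight cells, so I will try scoring tdTomato in morulae. Sox2 does so in blastocysts, so Venus waits until about E4.5. Maternal SOX2 in the egg is irrelevant to a cassette delivered by sperm.

These dates rest on thin evidence, and my fluorophores may mature at different speeds. I will first track single embryos beside wild-type ones and genotype them, to find when carriers stand out reliably. At that stage, about half should glow. If clearly fewer do, I will run PCR on the dark embryos before questioning the label.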